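Dear colleague,

You might see a protein sitting in the Golgi after prolonged bafilomycin and conclude that it seldom travels to lysosomes. But this drug, used to halt lysosomal digestion, inhibits a pump that also acidifies the Golgi, and probably stalls the protein's departure. An inhibitor can cut off the supply of the very thing it was supposed to make accumulate. That brings me to your plan.

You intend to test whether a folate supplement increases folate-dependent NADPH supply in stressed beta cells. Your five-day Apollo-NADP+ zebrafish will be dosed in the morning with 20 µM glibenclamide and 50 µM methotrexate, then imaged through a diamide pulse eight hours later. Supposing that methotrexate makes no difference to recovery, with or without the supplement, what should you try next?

Your blocker will be present throughout the period when the cells are adapting. Anything else it inhibits can therefore change the state you eventually test. Your counterpart to the travelling protein is the extra NADP+ that stress appears to generate, and your Golgi exit is NAD kinase, which makes it. Long methotrexate exposure may inhibit that enzyme, leaving little surplus to remain oxidised. You would underestimate folate cycling and might abandon the supplement unfairly.

The Golgi problem is solved by isolating lysosomes without the drug, but you can keep yours. Although the kinase explanation is only inferred, co-treatment does remove the effect that late dosing reveals. Leave glibenclamide on for eight hours and introduce methotrexate an hour before imaging. Don't be discouraged by an unchanged half-time, which is expected. It is the plateau that falls below baseline, so compare that shortfall against vehicle in supplemented and unsupplemented fish.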